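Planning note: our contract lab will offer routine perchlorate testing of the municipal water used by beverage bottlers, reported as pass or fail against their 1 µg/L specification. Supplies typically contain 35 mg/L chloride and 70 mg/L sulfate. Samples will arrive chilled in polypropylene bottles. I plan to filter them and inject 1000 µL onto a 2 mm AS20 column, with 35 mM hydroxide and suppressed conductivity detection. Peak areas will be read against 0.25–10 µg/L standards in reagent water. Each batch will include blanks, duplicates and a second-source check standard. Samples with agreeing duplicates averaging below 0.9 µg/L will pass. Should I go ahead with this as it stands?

We are deciding pass or fail at 1 µg/L with only a 10% margin, so we need to know what could make a real sample read low. Storage is an unlikely cause, since perchlorate is stable in chilled water and does not stick appreciably to polypropylene or ordinary filters. Blanks cover contamination, and the AS20 is designed to separate perchlorate from the aromatic sulfonate that interferes on some other columns. A 1000 µL injection should also give enough signal in clean standards.

Reading samples against those standards, however, assumes that perchlorate gives the same integrated area in tap water. Conventional direct injection with conductivity detection was established for a few µg/L on 4 mm columns. We are aiming lower and putting a full millilitre onto a column with a quarter of the cross-section. Each injection carries about 1 µeq of chloride and 1.5 µeq of sulfate, plus bicarbonate, against 0.00001 µeq of perchlorate at the limit. From memory, that is a few percent of the column's capacity, so gross overload is unlikely. It can still broaden the perchlorate peak and leave it on the tail of a matrix signal roughly 250,000 times larger, where area is easily lost in integration, although labs report mixed results on whether ordinary drinking water causes such a loss.

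We cannot calculate that loss, but it need not be large. At 80% recovery, water containing 1.1 µg/L reads 0.88 and passes. Our controls would miss this, because duplicates share the same bias, while blanks and a clean check standard contain no matrix.

We should not go ahead as it stands, because the plan carries a real and undetectable risk of false passes. Before offering the service, we should measure recovery and precision at 1 µg/L in the clients' waters, including the saltiest, and set the pass threshold from those results, moving to matrix removal if they are poor. In routine use, we should then require acceptable recovery of a 1 µg/L spike in each sample before reporting a pass.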